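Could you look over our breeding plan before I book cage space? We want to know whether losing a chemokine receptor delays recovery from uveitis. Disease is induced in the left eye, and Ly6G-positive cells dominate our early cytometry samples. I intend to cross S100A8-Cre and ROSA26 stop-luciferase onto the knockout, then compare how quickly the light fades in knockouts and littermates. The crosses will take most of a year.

Before breeding, establish that your driver distinguishes the two eyes in a living mouse, and make LysM-Cre your first candidate. S100A8-Cre can miss a neutrophil-rich uveitis, possibly because nearby skin glows. You could spend a year producing mice with no measurable peak to recover from.

1. Pilot LysM reporter mice alongside sham-injected controls, since the case for this driver rests on little evidence. Verify disease by optical coherence tomography.
2. Ten minutes after luciferin, with pupils dilated and ears and snout covered, take three or four three-minute exposures and average them.
3. At each visit, compute D = (left eye flux − right eye flux) / crown fur flux. Background drifts between visits, so fading raw light could pass for recovery.
4. Start the crosses only if D climbs above baseline and shams, then falls in step with cytometry.
5. Compare the decline in D between genotypes, sampling around day 2 and continuing for about five weeks, or longer if needed.

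Describe the outcome as resolution of myeloid signal, and retain Ly6G staining for any claim about neutrophils.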